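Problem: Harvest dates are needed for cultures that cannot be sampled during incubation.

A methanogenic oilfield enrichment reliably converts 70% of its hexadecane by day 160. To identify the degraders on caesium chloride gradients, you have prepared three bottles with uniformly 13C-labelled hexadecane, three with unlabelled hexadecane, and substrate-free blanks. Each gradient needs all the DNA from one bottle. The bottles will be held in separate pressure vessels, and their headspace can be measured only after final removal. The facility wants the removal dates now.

Likely trouble: Booking all six for day 160 assumes that the culture treats both substrates alike. On nearly pure 13C hexadecane, it may take roughly half as long again. Neither a dependable unlabelled history nor a kinetic isotope effect of a few percent rules this out. You could recover too little heavy DNA and have controls from a different growth stage.

What to do:

1. Set T to the unlabelled time to target, here 160 days. Reserve the labelled vessels for about 2T, or 320 days.
2. Ask whether methane monitoring can be arranged after all. If so, remove each treatment when it reaches 70%.
3. Otherwise, schedule the labelled bottles later and farther apart than the controls. This choice matters most. Remove one each at 1.05T, 1.4T and 1.7T, which gives days 168, 224 and 272. The earliest protects you if there is no delay.
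4. Remove the controls at 0.9T, T and 1.15T, which gives days 144, 160 and 184. You lose same-day replication but improve the chance of a usable pair.
5. Measure methane or residual hexadecane before every extraction. For methane, conversion = (moles in bottle − moles in blank) / (12.25 × moles of hexadecane added).
6. Compare each labelled bottle with the control closest in conversion, even if they were removed months apart.
7. Accept a candidate only if it is enriched in the heavy fractions relative to that control. Give less weight to bottles that have plateaued, since label also reaches organisms feeding on the degraders' products.

Limits: The evidence comes from few cultures, the cause is unknown, and the multipliers are planning estimates. Do not apply them automatically to other substrate classes. Record methane curves on both forms of hexadecane when you can, and use those timings in future. If the curves overlap, a single removal date is fine.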